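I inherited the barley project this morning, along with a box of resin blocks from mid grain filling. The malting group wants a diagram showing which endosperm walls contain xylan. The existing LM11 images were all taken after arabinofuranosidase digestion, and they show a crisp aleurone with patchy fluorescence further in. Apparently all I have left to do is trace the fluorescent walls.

Tracing would only record where the antibody could bind. In oat, subaleurone walls stay dark after this enzyme but light up with alkali, probably through deacetylation. Barley may differ, so I need to check.

I'll give neighboring sections 30 minutes in 2 M urea, rinse, and split them among buffer, enzyme and NaOH. For NaOH I'll start at 0.1 M, 30–60 minutes, room temperature, adjusting until signal levels off without damage. After washing to neutral and labeling, I'll compare matched exposures region by region. My diagram will follow the NaOH set.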